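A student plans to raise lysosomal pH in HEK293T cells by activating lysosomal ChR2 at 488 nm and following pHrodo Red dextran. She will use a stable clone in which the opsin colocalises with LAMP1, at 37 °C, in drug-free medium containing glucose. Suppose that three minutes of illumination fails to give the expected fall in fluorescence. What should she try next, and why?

**Model answer.** Mistargeting is the first explanation most people would offer, but colocalisation with LAMP1 places the opsin on lysosomes.

The weak assumption is that adding a passive pathway leaves active transport unchanged. A pump that moves charge builds a voltage that restrains it. If the new pathway relieves that voltage, pumping can increase enough to hide or reverse the leak. An absent response in the expected direction therefore needn't mean a weak stimulus.

Here the pathway is ChR2, which conducts other cations as well as protons, and the pump is uninhibited V-ATPase. In HEK293T cells the net result is acidification, probably by this route, although the mechanism has not been proved. Increasing expression or laser power would spend time on the wrong problem, and intense light might bleach the dye into a convincing imitation of success.

She should first inspect background-subtracted F/F0 for a rise over about 70–150 seconds, since pHrodo brightens as pH falls. She should then repeat the stimulation with bafilomycin A1. A reversal to dimming would implicate V-ATPase, because ChR2 alkalinises the lumen only when that pump is blocked. Proton permeability alone does not predict the outcome.

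To achieve her original aim without inhibitors, she should change to the lysosomal chloride pump NpHR3.0, coexpressed with lysosomal pHluorin. Stimulating at 594 nm and imaging with dim 488 nm light should brighten pHluorin over one to three minutes. She should choose the lowest power that gives a clear response while identically illuminated cells expressing only tag and reporter stay flat.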